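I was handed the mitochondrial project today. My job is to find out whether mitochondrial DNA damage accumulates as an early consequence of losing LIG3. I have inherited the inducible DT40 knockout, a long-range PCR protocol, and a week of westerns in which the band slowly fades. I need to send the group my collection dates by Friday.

To call damage early, I need to know when function stops. Those blots could mislead me, because ligation collapses by days 2 to 3 with the band still present, and apoptosis follows around day 4.

I'll follow joining of cut plasmid by daily whole-cell extracts against uninduced controls, scoring apoptosis alongside. Won't LIG1 and LIG4 interfere? They support cellular repair, but this reaction mostly reflects LIG3, so crude extract will do. I'll collect once activity hits bottom, probably on day 3. Since other groups' findings are mixed, I'll confirm that date in our cells.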